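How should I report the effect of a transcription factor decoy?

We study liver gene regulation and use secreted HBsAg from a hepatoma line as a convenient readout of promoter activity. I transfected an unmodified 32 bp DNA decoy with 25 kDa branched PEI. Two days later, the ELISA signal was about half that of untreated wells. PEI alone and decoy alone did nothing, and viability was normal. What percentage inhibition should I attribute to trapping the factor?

Best answer: Reporting 50% would credit your binding site with a drop that unrelated DNA might reproduce. Short DNA packaged in branched PEI can roughly halve secreted HBsAg in healthy cells, although each ingredient is inactive separately.

Transfect an unmodified 32 bp duplex lacking the site, at the same dose and PEI-to-DNA mass ratio. Report 1 − (decoy signal/control duplex signal). That assumes the effects multiply, so show both against untreated wells too. Then repeat with another carrier, confirming uptake with fluorescent DNA. Real decoy activity should survive the switch.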